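Testing bacterial mutants with indole is meant to reveal which genes it needs to protect cells from an antibiotic. Mutations can shift the protective dose, however, possibly by altering a balance between defence and stress. Tested only at the parent strain's dose, a dispensable gene can look essential.

Comparisons of programs that assemble RNA sequencing reads have a similar weakness. Gentle read trimming suits Trinity but makes SOAPdenovo-Trans miss many genes, probably because leftover errors trouble it more. Each comparison uses a setting that suits some entrants better than others.

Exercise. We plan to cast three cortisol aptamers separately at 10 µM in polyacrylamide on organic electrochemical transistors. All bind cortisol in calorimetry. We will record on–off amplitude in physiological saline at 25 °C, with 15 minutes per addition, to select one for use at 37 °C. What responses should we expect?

Solution. Different molecules are being judged at a single point on a continuous scale. Whichever works best near that point gains an advantage that may disappear elsewhere. The aptamers stand where the mutants and assemblers stood, and temperature replaces dose or trimming. A flat trace could therefore cost us the best sensor.

Expect that signals are possible, since even neutral cortisol in a dilute, salty gel can act, evidently through capacitance. Their size and direction cannot be predicted from binding. One aptamer can lower the amplitude at 21 °C, bind silently at 25 °C and raise it at 37 °C, probably because temperature alters its refolding. Unlike a gene count, this output has a sign that must be established too. Run three gels per aptamer, plus nonspecific DNA controls, at 21, 25, 35 and 37 °C. Subtract each temperature's own blank, and assign polarity separately at each.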